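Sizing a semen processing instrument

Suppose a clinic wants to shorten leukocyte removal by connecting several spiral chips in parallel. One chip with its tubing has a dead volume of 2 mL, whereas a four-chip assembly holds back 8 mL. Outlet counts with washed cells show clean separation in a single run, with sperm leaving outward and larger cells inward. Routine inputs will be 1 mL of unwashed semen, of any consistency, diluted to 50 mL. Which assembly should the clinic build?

The choice depends on how many passes the most viscous specimens need, which washed cells cannot reveal. Even at 50-fold dilution, viscous semen can move the stream of leukocyte-sized particles to the sperm outlet, so expect most of them to survive the first pass. Sperm keep their usual position, making the failure easy to overlook.

Gel-like material may persist through dilution, gather at the inner wall and displace large particles. This explanation is unconfirmed, but a viscosity calculated from the dilution factor would miss such an effect. In practice, the first one or two passes mainly condition the fluid, and the instrument must leave room for the purifying passes that follow.

Budget for four passes. Since each roughly halves the volume, n passes leave the starting volume divided by 2^n. Here the outputs are about 25, 12.5, 6 and 3 mL. The final volume exceeds the single chip's dead volume, but the parallel assembly falls short on pass three, just when purification may be starting. The clinic should build the single-chip system unless it can start with comfortably more than 128 mL.

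Validate the design as follows.

1. Grade liquefied specimens by dripping thread length. Up to 2 cm is low viscosity, 2-4 cm is intermediate and over 4 cm is high. Expect interference in both upper grades.
2. Dilute about 50-fold, adding fluorescent 10-µm beads as leukocyte surrogates and 6-µm beads as sperm tracers.
3. Keep the washed-cell flow rate. Recirculate the outer output and discard the inner each time.
4. Count beads and sperm after every pass. Calculate cumulative carryover as c1 × c2 × … × cn, using each pass's own retained fraction of large beads.
5. Confirm by imaging that large beads return inward, and stop at the target purity. If focusing never recovers, dilute further or prewash.

The supporting evidence is narrow, so check the finished instrument with real leukocytes. It will not select for motility or viability.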